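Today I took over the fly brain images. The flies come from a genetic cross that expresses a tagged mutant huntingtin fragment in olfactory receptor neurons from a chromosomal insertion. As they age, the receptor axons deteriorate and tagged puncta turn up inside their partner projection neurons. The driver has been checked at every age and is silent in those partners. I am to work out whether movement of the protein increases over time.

Do the dying axons complicate this? They would if AAV had delivered the gene, because vector escaping from terminals could transduce the partners, and a harmless reporter-only control would miss it. But these flies got the gene by breeding, so there is no vector to escape, and driver leak has already been checked.

I can read the puncta as transferred protein. I will blind the files, confirm in the confocal stacks that each punctum lies inside a projection neuron, total them per brain, and compare ages with each fly as one replicate.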